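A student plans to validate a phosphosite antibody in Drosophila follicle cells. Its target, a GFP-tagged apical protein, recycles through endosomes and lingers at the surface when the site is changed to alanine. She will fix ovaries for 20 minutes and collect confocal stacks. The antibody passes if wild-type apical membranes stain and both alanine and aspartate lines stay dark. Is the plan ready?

The test treats abundance as a guide to modification. Yet a modification linked to leaving a site may be carried mainly by a few molecules in transit. The lingering alanine variant makes this worth suspecting here, although it is untested in these cells. A specific antibody might leave the bright apical surface blank and be thrown away.

She should look for phosphorylated protein internally, where trapping may make it visible. This means finding a recycling block that accumulates GFP inside, then staining wild type and negatives with and without it. A transient pool should yield tag-associated internal signal only in wild type.

She should also blot wild-type, dephosphorylated, alanine and aspartate proteins together. Some antibodies bind aspartate well, and that epitope survives phosphatases. If hers does, while largely ignoring the dephosphorylated and alanine forms, the aspartate line becomes a candidate positive control.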